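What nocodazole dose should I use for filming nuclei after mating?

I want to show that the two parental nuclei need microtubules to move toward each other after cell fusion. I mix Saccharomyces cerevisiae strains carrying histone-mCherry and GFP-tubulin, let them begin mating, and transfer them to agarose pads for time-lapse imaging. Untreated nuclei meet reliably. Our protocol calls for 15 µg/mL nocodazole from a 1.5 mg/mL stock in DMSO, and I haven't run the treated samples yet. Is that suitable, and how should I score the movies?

Use the 15 µg/mL in your protocol, which is about 50 µM. That dose becomes a concern when it is borrowed for acute treatment of a filamentous fungus. In Podospora anserina, for example, bundles can persist at 175 µM and prompt clearance takes about 350 µM, so continued movement at a low dose can mislead. Your cells are budding yeast, the organism for which the usual dose was established. You have no reason to begin in the hundreds of micromolar or to make a stronger stock.

1. Thaw the stock and make sure that it is fully dissolved. Just before use, add 10 µL to 990 µL of medium, mix well and check for crystals. This gives 1% DMSO.

2. Prepare control medium with 1% DMSO alone. Cast the pads with the same drug or solvent concentration as the corresponding medium, so that mounting does not dilute the treatment.

3. Let the cells mate until early zygotes appear. Split the mixture between the two media, mount the cells, and note the time from drug addition to imaging.

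4. Record both channels at the same temperature and frame interval in each group. Labs report mixed results with nocodazole and no dose is guaranteed everywhere, so check that the cytoplasmic microtubules have gone before you start scoring. A remaining dot at the spindle pole body is common.

5. Select zygotes whose nuclei are still separate at that point. Measure the distance between the nuclei over the whole recording, and report their approach speed and the fraction of pairs that meet. Repeat with independent matings.

6. Wash the drug out of a parallel sample and look for microtubule regrowth and renewed movement, as a check against general damage.

If nuclei stay apart in the drug, meet in the solvent control and move again after washout, you can conclude that their approach requires microtubules.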